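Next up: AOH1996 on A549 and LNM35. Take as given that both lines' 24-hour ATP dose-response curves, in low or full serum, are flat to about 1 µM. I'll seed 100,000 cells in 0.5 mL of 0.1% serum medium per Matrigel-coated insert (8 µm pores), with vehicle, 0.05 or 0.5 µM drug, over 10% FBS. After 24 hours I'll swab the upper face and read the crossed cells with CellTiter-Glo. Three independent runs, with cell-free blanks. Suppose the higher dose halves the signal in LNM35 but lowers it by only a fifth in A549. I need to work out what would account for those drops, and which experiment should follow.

I picture a cell just after trypsinisation, landing on Matrigel in 0.1% serum with drug around it. It spends the first hours attaching and spreading, then follows the serum gradient, works through the matrix and squeezes through a pore into richer medium.

Could it simply die on the way? AOH1996 targets PCNA, so replication stress is plausible. But I would need to lose roughly half the LNM35 cells, or half their ATP, and the 24-hour curves are flat at this dose in both serum conditions the cell encounters. Those curves also argue against reduced proliferation or a dimmer signal per cell. A freshly detached cell might be somewhat more fragile, but it soon attaches to supportive matrix, so I doubt that hides twofold killing. When I lyse it, its ATP should still fairly represent one cell that crossed.

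What I can't tell is which part of its journey slowed. Weaker attachment, slower movement and poorer matrix penetration would all leave it on the upper face to be swabbed away.

I would read the drops as real reductions in invasion at a non-cytotoxic dose, about 50% in LNM35 and a modest 20% in A549, without yet attributing them to PCNA. Next I would run uncoated and Matrigel-coated inserts side by side at the same doses, normalising each to its vehicle, with a short adhesion assay alongside. Similar drops on both inserts with normal adhesion would indicate impaired motility or chemotaxis, while a larger drop on Matrigel would point me towards matrix degradation.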